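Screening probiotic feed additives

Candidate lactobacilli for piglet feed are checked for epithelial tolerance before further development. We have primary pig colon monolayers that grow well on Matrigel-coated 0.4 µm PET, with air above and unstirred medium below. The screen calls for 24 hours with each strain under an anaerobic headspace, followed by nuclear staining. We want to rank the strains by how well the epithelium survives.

Qualify the support before ranking anything. Human colonic sheets on this membrane can disintegrate during anaerobic coculture even with probiotics, so harmless strains might look toxic. The remedy below rests on limited evidence and needs checking in pig cells.

1. Treat 8 µm PET with plasma (5 minutes), 5% aqueous 3-aminopropyltriethoxysilane (one hour), a wash, and 1% glutaraldehyde (30 minutes), then air-dry. This lets collagen bond.
2. Cast 200 µL of neutralized collagen I at 1 mg/mL per 12 mm circle and gel for 30 minutes at 37 °C. Never omit this layer, because cells fail to cover large pores alone.
3. Dry for at least 5 hours at 40 °C to collapse the gel into a film, then wash out salts with three water rinses.
4. Mount on oxygen-impermeable inserts to limit leakage, disinfect, rinse, and apply 1% Matrigel before seeding.
5. Run both supports anaerobically, with and without bacteria, to separate support failure from strain effects.
6. Score total coverage alongside staining, because shed cells escape the count.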